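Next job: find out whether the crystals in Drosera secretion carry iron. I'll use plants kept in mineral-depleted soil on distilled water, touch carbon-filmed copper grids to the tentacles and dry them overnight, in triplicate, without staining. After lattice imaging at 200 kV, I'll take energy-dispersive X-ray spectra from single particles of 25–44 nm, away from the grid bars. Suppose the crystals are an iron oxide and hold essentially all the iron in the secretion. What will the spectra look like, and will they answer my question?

The beam samples more than the crystal, so consider what else could give an iron peak. The grid supplies copper, the film carbon, and the dried mucilage carbon, oxygen and probably calcium, magnesium or potassium. On your assumption, none supplies appreciable iron, although the mucilage makes oxygen uninformative.

The instrument could contribute too. Scattered electrons can excite iron in the pole pieces, and copper produces a detector escape peak near 6.3 keV. A crystal scatters more than the adjacent film, so subtracting a neighbouring spectrum won't cancel these exactly. However, they would have to rival the signal from tens of nanometres of iron oxide directly under the probe. Away from the bars, they should be far weaker.

Expect clear iron Kα at 6.40 keV, a smaller Kβ at 7.06 keV and possibly iron L near 0.71 keV, alongside carbon, oxygen, copper at 8.05 and 8.90 keV, and some mucilage salts. Take a matching spectrum just beside each particle, where the iron should fall to near background. That will answer your question and show that the crystals carry iron. To identify which oxide it is, use your lattice spacings, since the iron-to-oxygen ratio will be unreliable.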